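Dear colleague,

Fusing a protein fragment to the DNA-binding protein TetR is meant to reveal whether the fragment switches genes on. In rodent malaria parasites, though, TetR alone can drive the reporter, for unknown reasons. A drug that pulls the fusion off DNA removes both contributions, so an idle fragment can look active.

Similarly, silencing a gene in fly neurons with an RNA hairpin can activate the energy sensor AMPK. So can a hairpin with no target, possibly by engaging the silencing machinery. Flies expressing no hairpin can't expose this.

In both cases, the comparison takes away a whole package, and one component collects the credit. Now to your proposal.

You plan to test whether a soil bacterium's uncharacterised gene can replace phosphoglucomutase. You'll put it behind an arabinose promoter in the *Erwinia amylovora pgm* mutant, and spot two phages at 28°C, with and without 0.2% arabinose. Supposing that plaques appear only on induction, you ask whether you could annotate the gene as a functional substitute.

You couldn't yet. Your package is the foreign protein plus a sugar, and the sugar, like TetR or the targetless hairpin, has activity of its own. You could end up annotating a gene that does nothing here.

Arabinose alone restores infection of this mutant by some phages. Nobody knows how: pathway maps offer no obvious bypass, and measured exopolysaccharide doesn't recover. So plate the wild type, the empty-vector mutant and your construct together, with and without 0.2% arabinose, using dilutions of each phage. Read the empty-vector arabinose plate first. If it stays resistant while your construct gives plaques, credit the gene. If both are equally sensitive, repeat with a non-sugar inducer before you annotate anything.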